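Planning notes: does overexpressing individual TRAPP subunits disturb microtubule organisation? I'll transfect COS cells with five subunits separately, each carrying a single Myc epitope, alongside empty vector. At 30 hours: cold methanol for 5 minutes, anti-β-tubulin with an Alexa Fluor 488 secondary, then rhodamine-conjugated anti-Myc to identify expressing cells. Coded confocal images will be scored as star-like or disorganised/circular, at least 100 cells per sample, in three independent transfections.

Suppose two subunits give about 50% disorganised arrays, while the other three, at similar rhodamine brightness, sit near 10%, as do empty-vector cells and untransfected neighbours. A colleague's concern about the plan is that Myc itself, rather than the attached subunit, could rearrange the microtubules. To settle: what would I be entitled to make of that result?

Empty-vector cells and untransfected neighbours lack both the overexpressed subunit and an abundant Myc-bearing protein, so those comparisons alone cannot cancel a tag effect. Even if the empty vector encodes Myc, such a short peptide is unlikely to accumulate. The informative comparison is among the five constructs, which share the epitope, transfection, fixation and selection by rhodamine staining.

With one epitope per protein, similar brightness means roughly similar amounts of Myc. If that amount disrupted microtubules, all five should raise the score, yet three remain at the 10% background. The match could be imperfect, because epitope accessibility and retention in methanol can vary between proteins. However, the two active constructs would have to conceal substantially more Myc, while the amount in the other three had no effect at all. For a ten-residue epitope lacking the functional domains of c-Myc, that is a remote explanation.

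Another possible difference is cell health. Two subunits might cause rounding, death or mitotic arrest, any of which could be scored as a circular array. To explain the result, this would have to affect about 40% of expressing cells, which should be conspicuous in the confocal images already planned. Disorganised arrays in spread interphase cells would not be explained that way.

The result would support the conclusion that overexpressing those two tagged subunits disturbs microtubule organisation in COS cells, raising the frequency of disorganised arrays about fivefold. The three inactive constructs already provide a good control for Myc itself, so the plan can proceed as written. The result would not establish that the two subunits act directly on microtubules, or that they organise the array at endogenous levels.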